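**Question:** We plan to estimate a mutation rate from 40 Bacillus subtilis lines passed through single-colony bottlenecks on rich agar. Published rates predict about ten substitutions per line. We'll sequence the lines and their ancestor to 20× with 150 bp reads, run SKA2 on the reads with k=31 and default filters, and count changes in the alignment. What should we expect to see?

**Best answer:** Each of your mutations must pass an automatic test before you ever see it. When such a test is designed around well-supported cases, it rejects the real ones that have less support, and the tally runs low. Biochemists meet this when they accept a drug's binding site only if excess drug blocks a probe from labelling it. Real sites for weak drugs can fail, possibly because the probe binds more tightly.

Your test is SKA2's default minimum k-mer count of 5. Although 20× sounds comfortably higher, your k-mer coverage is at most 16×, and quality filtering cuts it further. A site must then survive in most lines to enter the alignment. You could see just three or four of every ten substitutions, and wrongly conclude that your strain mutates unusually slowly.

Let the observed counts set the threshold. Run `ska cov` at k=31, including your shallowest lines, inspect the fit, and pass the cutoff to `ska build` as `--min-count`. Expect about 3, which recovers roughly nine SNPs in ten, with an occasional false one. Always rebuild from the reads rather than scaling up the default tally, because the loss varies between datasets.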